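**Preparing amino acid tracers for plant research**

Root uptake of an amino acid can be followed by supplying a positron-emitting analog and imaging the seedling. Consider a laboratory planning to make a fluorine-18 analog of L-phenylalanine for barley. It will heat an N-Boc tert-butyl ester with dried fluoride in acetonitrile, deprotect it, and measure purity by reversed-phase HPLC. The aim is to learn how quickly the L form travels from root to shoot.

An L precursor does not guarantee an L product, and ordinary reversed-phase HPLC shows both enantiomers as one peak. N-Boc tyrosine-type esters partly racemize during heated fluorination, probably through removal of the alpha proton by base. Their behavior is a reason to check a phenylalanine analog.

First establish that a chiral column resolves a racemic standard. Then calculate enantiomeric excess, ee = 100 × (S − R)/(S + R), from the peak areas of both precursor and product. A low starting value calls for fixing the precursor synthesis, while a fall points to the radiosynthesis.

Where the precursor can be chosen, an N-trityl tert-butyl ester is the best bet. In the tyrosine series it gives essentially one enantiomer, although the protecting groups may not be the only reason. Where Boc must be kept, rinse the carbonate QMA cartridge with water only and elute the fluoride with methanolic tetrabutylammonium tosylate. For the tyrosine-type tert-butyl ester, this reduces a loss of about 20 points with hydroxide to about 10.

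The laboratory should attribute transport to the L form only after confirming high product ee.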